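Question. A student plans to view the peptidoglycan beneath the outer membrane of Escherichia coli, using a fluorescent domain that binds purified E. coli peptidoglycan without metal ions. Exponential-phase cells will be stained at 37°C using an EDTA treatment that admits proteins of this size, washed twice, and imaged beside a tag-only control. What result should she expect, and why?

Model answer. The cells are opened before they are examined, and such steps can remove weakly held material so that it seems naturally absent. A small RNA, for example, can fall off ribosomes during lysis and centrifugation and appear free. Likewise, EDTA can abolish surface labelling by an S-layer homology domain, probably by removing its ligand, so surveys of binding range need untreated cells of every species.

That error requires the target to lie in the layer being disrupted. This student's target lies beneath it and is a covalently linked mesh that EDTA cannot extract. Releasing lipopolysaccharide simply lets her probe reach it.

She should expect fluorescent outlines on permeabilised cells and little signal from the tag alone. EDTA suits this question, and she should stain as planned.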